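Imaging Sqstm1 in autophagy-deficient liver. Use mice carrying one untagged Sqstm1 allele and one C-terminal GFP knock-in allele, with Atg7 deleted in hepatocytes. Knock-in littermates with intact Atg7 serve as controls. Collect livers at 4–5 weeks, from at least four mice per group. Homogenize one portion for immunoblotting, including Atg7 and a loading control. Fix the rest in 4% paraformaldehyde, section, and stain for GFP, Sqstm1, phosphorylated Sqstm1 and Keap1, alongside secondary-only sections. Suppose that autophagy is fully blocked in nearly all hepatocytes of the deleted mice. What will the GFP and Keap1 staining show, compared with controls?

Let's start with where Sqstm1 normally goes. It oligomerises, binds ubiquitinated cargo and LC3, and is destroyed with that cargo in lysosomes. Without Atg7, we lose that exit, so both tagged and untagged protein accumulate and condense into cytoplasmic bodies. Phosphorylation at Ser351 strengthens its binding to Keap1, drawing Keap1 into those bodies. Nrf2 is then stabilised and drives more Sqstm1 transcription, from both alleles.

Now we should ask whether GFP could disturb aggregation or Keap1 capture, giving us a liver with different Nrf2 activation and injury from an ordinary knockout. If we sketch the protein, the PB1 oligomerisation domain is at the N terminus and the Keap1-binding motif is internal, roughly ninety residues from the tag. GFP does sit beside the ubiquitin-binding domain, so a modest change in cargo binding or inclusion size is conceivable. But to change our prediction, the fusion would have to stay out of the inclusions or disable the untagged protein too. Roughly half the supply is normal Sqstm1, the two forms can co-assemble through intact PB1 domains, and both are accumulating heavily. Neither failure is likely.

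So in the deleted livers we expect much stronger GFP staining, concentrated in numerous cytoplasmic inclusions of varying size in nearly all hepatocytes. Keap1 should be concentrated in those same inclusions, overlapping with total and phosphorylated Sqstm1. Controls should show faint, mostly diffuse GFP with occasional small puncta, and weak, diffuse cytoplasmic Keap1. Non-parenchymal cells that retain Atg7 should look much like those in controls, while the secondary-only sections tell us how much signal is liver background. The blot should agree, with Atg7 greatly reduced and both Sqstm1 forms increased, provided we keep the detergent-insoluble material in the sample.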